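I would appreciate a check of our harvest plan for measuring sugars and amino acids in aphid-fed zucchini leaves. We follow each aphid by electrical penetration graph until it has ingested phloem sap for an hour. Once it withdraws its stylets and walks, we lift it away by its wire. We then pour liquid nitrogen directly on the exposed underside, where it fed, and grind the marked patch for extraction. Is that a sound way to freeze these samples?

Pouring straight onto the feeding surface is the usual approach, and its weakness is that the stream can dislodge a feeding aphid and pull out its stylets. That matters when the stylets must stay embedded to mark a cell for microscopy. In such work, you would hang the aphid beneath the leaf and pour on the other face.

Your aphids have already withdrawn and been removed, and the tissue is going to be ground. There is nothing for the stream to displace, so pour directly as you planned. You need neither a rotating holder nor extra replicates to cover lost stylets.

Freeze promptly after removing each aphid, and keep that delay consistent, because metabolite levels can change quickly. Cut out the marked patch with chilled tools, transfer it to a precooled tube, and store it at −80 °C. Grind it without letting it thaw. Harvest matching patches from aphid-free plants that were mounted in the same way, at the same time of day, since leaf sugars vary over the light cycle.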